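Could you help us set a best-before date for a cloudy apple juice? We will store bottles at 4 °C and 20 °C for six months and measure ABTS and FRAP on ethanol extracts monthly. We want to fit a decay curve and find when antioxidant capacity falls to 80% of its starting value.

Your date could depend on when you remove the cloud. In one cloudy juice at least, extracts cleared before the reaction give lower ABTS and FRAP values than those filtered afterwards. If apple has such a gap and it shifts during storage, your curve shifts too.

React the uncleared extract, then filter through 0.22 μm Nylon 66 immediately before reading, treating standards and blanks alike. Higher readings are not necessarily truer. Compare both orders in triplicate on fresh and aged juice, and unless they agree, fit your curve to the values from filtering last.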